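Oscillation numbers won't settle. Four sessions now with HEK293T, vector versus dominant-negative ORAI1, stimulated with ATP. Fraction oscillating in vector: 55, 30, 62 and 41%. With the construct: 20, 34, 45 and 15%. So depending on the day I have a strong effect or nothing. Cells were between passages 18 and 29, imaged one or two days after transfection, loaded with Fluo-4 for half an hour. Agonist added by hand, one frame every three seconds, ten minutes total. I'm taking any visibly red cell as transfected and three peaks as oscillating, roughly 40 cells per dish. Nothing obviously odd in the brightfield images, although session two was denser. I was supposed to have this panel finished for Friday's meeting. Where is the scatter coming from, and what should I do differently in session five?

My best bet is day-to-day variation in ATP responsiveness, driven partly by density, with variable construct expression on top. Your data are better than they feel: three sessions show drops of 17 to 35 points, and the exception was the dense one with poorly oscillating controls.

For session five, I'd change these:

- Plate counted cells from one low-passage flask for 50 to 60% confluence. Rest them for ten minutes after washing, since handling releases ATP and desensitises receptors.
- Always image at 48 hours and use a preset red intensity threshold, because dim cells may be only weakly blocked.
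- Perfuse freshly thawed ATP, or gently add an equal volume at twice the final concentration, to make mixing reproducible.
- Run three dishes per condition in alternating order. With 40 cells, sampling alone gives a standard error of about eight points.

Before that, rescore your recordings by red intensity and as silent, single-peak, oscillating or sustained. Extra silent controls in session two would implicate responsiveness, while oscillations mainly in dim cells would implicate expression. If scatter persists, check the block with thapsigargin and calcium add-back, and try 5 to 10 µM carbachol. Even bright cells with a flat add-back may retain enough entry to oscillate, so the true effect may be partial. To see what full block looks like, record ATP responses with 5 µM gadolinium in saline without phosphate or bicarbonate.

For Friday, show all four sessions as connected pairs, and call the mean drop of about 18 points preliminary.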